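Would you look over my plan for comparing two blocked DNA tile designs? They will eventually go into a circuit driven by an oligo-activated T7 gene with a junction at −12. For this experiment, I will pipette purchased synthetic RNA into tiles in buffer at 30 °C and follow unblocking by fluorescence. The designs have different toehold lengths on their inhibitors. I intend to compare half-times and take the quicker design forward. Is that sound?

A hasty review would send you off to redesign the promoter, which would do nothing for this measurement. Promoter layout matters when the RNA has to be made in the tube. With an oligo-completed T7 promoter at 30 °C, a non-template nick at −12 slows transcription, and the displacement takes about twice as long as with a template nick. You are adding finished RNA. Nothing is transcribed, so no promoter nick can affect your curves, and your ordinary comparison is the right one.

First, prepare both blocked tile designs at the same tile and inhibitor concentrations, in the same buffer. Use RNase-free materials, and let the samples settle at 30 °C.

Second, include a sample of each design that receives buffer in place of RNA, to reveal drift or spontaneous release. Include a fully unblocked reference for each as well, so that you know what complete release looks like.

Third, record a baseline, add the same amount of RNA from one stock to each test sample, and mix them all in the same way. Note the time of addition and start reading promptly, because there is no wait for RNA to accumulate.

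Fourth, follow the signal until it levels off. Scale each trace between its blocked baseline and its unblocked reference, then read off the time to half release. Note any onset delay and any failure to reach full release. Repeat with fresh mixtures to see whether the gap between designs exceeds the scatter between repeats.

Finally, report the values as half-times for directly added RNA at your chosen concentration. They describe the unblocking step, and the eventual circuit will also take time to produce its transcript.

You need no extra promoter constructs for this question. Run the experiment as planned and take the quicker tile design forward.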